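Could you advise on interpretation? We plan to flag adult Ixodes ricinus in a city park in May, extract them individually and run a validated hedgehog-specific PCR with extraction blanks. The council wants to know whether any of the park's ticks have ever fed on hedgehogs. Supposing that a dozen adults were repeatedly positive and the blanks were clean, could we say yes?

You would be reading history from a residue, and residues can be older than they seem. That causes errors when the conclusion depends on when they were acquired. In these ticks, larval host DNA can persist through two molts and turn up alone, so calling every adult detection a nymphal meal overstates what larval hosts contribute to nymphs. The evidence varies between laboratories, and you would need to check it for a question about stages.

Your question, though, is whether they have ever fed on hedgehogs. Some positives may well date from the larval meal, but a larva biting a hedgehog answers the council just as well as a nymph does. Run the survey as planned and, given that result, say yes. Report that at least twelve of the adults had fed on a hedgehog during their lives.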